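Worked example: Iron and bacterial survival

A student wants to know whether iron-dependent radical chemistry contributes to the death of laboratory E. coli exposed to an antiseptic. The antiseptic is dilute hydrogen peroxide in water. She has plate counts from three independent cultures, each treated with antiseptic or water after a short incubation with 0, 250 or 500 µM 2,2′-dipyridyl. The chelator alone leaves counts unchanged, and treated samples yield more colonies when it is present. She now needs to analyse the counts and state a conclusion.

Chelator experiments need particular care when the antibacterial acts by perturbing membranes. With such an agent, an otherwise harmless dose of dipyridyl can increase radical signal, DNA damage and killing, so an absence of rescue cannot be read without measuring radicals in co-treated cells and checking anaerobically. Findings vary among those agents, and each needs its own check.

Here the agent is plain hydrogen peroxide. It enters the cell and reacts with ferrous iron to form hydroxyl radicals, and dipyridyl binds the iron needed for that reaction. The counts also move in the protective direction. The student can therefore use the ordinary analysis.

1. Convert each plate count to colony-forming units (CFU) per millilitre by multiplying by the dilution factor and dividing by the volume plated in millilitres.
2. For each culture and chelator concentration, calculate the log reduction as log10(CFU with water / CFU with peroxide). Matching the concentrations accounts for any effect of dipyridyl on growth.
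3. Within each culture, subtract the log reduction with dipyridyl from the log reduction without it. A positive difference represents protection, and a difference of one means tenfold better survival.
4. Plot the three differences at each concentration, and report their mean with a confidence interval. The cultures are the replicates, so duplicate plates should be averaged beforehand.
5. Note whether protection grows with concentration or levels off, and how much killing remains.

If protection is consistent across cultures, she can write that dipyridyl reduced peroxide killing, supporting a contribution from iron-dependent hydroxyl radical formation. She should not claim that this route explains every death, since peroxide can damage cells in other ways. Her existing counts are sufficient for the question she asked.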